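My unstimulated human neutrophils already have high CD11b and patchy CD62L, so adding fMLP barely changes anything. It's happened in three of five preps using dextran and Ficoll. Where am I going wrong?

Your cells are most likely being activated during isolation, since high CD11b with CD62L shedding is the classic pattern. To locate the step, stain one donor's fresh whole blood, then aliquots after dextran, Ficoll and red cell lysis, each with and without 100 nM fMLP for 10 to 15 minutes at 37°C.

- Endotoxin is my first suspect, especially in homemade dextran. Replace it with a fresh, endotoxin-tested solution and use disposable plastics. Running Ficoll first also limits exposure to activated monocytes.
- Handling could explain the intermittent failures. Start within an hour of collection, separate at room temperature, wash at about 300 g in calcium- and magnesium-free buffer, and use polypropylene without vortexing. Avoid repeated chilling and rewarming, which raises CD11b.
- Hypotonic lysis may be running too long. Limit it to 30 seconds, or skip it for flow cytometry.
- If whole blood is already activated, look at difficult draws, delays or recent donor illness.

Keep one aliquot on ice beside your 37°C unstimulated control to reveal activation during the assay itself, and stain everything cold.

If the problem persists, use immunomagnetic negative selection directly from blood. If you only need these two markers, stimulating whole blood, then staining and using a fixing lysis buffer, avoids isolation entirely.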